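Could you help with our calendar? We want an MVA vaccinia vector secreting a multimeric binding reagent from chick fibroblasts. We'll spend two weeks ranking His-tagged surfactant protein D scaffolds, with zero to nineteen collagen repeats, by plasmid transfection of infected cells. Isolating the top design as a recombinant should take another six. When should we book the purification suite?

Your booking rests on a temporary expression system predicting the permanent one. Whenever such a switch costs some candidates more yield than others, their order can change, and you find out only after the slow step.

Here that step is virus isolation. If the plasmid screen flatters your winner, you could reach week eight with little protein and six more weeks of building ahead.

In Copenhagen vaccinia, collagen-containing scaffolds can win the screen and then, for unknown reasons, express poorly from the genome, falling behind a collagen-free version with a flexible linker. MVA is untested, so schedule a check. Include that linker design in the screen, and isolate the best collagen-free recombinant during the same six weeks as the winner. Allow time to sequence and titre both, then compare activity per volume at matched multiplicity and harvest time. Book the suite for after that comparison has picked your producer.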